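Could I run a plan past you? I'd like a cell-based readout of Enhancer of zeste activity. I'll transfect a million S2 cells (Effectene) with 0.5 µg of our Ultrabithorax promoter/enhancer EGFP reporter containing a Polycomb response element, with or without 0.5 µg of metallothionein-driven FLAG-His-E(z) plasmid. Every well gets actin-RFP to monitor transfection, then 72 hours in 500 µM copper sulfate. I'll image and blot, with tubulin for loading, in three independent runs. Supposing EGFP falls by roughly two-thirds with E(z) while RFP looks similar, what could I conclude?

E(z) is the catalytic subunit of PRC2, which methylates H3K27 and helps silence genes near Polycomb response elements. S2 cells supply its partner subunits, so copper-induced E(z) can plausibly add to repression of a Ubx reporter. Seventy-two hours allows time for induction and for a difference in EGFP accumulation to develop.

My first thought is that the E(z) wells receive an extra 0.5 µg of DNA, which could alter delivery or compete for transcription machinery. But to explain a two-thirds fall, poorer delivery, toxicity or general competition should also pull down the co-transfected RFP substantially, and you are supposing it looks similar. Copper is in every well, so that is shared too. Empty vector is an easy way to equalise the DNA, though I wouldn't expect it to erase the effect.

So, if the fall holds across your three runs, you could conclude that expressing E(z) represses the Ubx reporter to about a third of its control level, relative to the actin-driven reporter. Confirm induction with anti-FLAG, check the EGFP drop against tubulin, and report EGFP normalised to RFP for each run.

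That gives you a workable readout of E(z)-dependent repression, consistent with Polycomb silencing. If you later want to attribute it specifically to methyltransferase activity or to the response element, a catalytically inactive E(z) and a reporter lacking the element would test those two claims.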